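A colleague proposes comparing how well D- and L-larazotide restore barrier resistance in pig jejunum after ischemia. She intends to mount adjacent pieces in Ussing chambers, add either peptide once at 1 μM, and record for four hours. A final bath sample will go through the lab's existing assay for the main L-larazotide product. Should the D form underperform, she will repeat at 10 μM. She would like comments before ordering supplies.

Using the familiar fragment assay and raising a weak dose is routine, but here it could hide breakdown and miss the useful concentration. On this tissue the D form still loses terminal glycines. Its half-life is a little over an hour, only about twice the L form's, so most would be gone by her endpoint. Its chief product lacks one N-terminal glycine, whereas her assay looks for loss of the C-terminal one.

Other benches do not all see the same behavior, so she should check hers. I would run both peptides at equal concentration with matched tissue and without tissue, sampling at 0, 30, 60, 120 and 240 minutes. LC-MS should quantify each parent and the products trimmed at either or both ends.

Her doses also need changing. The D form helps at 0.1 μM, with no clear benefit at either concentration she proposes. If the parent declines while trimmed products accumulate, she should set the comparison period from that half-life and replace the 10 μM fallback with a series bracketing 0.1 μM.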